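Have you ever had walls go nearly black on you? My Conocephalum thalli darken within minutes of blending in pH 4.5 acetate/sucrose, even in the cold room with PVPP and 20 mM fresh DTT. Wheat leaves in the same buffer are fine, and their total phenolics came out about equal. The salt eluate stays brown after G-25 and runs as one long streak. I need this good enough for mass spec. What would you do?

I'd add 10 mM TCEP alongside your DTT and PVPP before the tissue breaks. DTT needs its thiolate form, which is scarce at pH 4.5, whereas TCEP stays active in acid.

My best bet is enzymatic browning by polyphenol oxidase or wall peroxidases. Equal total phenolics says little about enzyme activity or how readily those phenolics oxidize. The resulting quinones attach to proteins and crosslink them, explaining both the streak and the color surviving G-25. That damage is essentially irreversible, so start with fresh thalli.

Add the TCEP just before use and readjust the pH, since its hydrochloride overwhelms dilute acetate. Grind young, green tissue in liquid nitrogen and let the powder thaw directly into at least ten volumes of this buffer. Stir rather than blend to limit aeration, filter promptly, and keep the protectants in the early washes. Check those washes for protein, because the extra salt can release some.

This mix works for Marchantia but may need adjusting for Conocephalum. Before scaling up, compare 200 mg portions in your current buffer alone, with TCEP, with 1 mM tropolone, and with catalase. Watch them for 30 minutes. Protection by tropolone favors polyphenol oxidase, while protection by catalase implicates peroxidase. Combine whatever helps, and go ahead once you get distinct bands. A light brown eluate is fine, since TCEP limits oxidation without removing phenolics.

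If it still goes dark, try 10 mM fresh sodium metabisulfite and 20 mM ascorbate in your PVPP buffer. Recheck the pH and work in a hood, since acidified sulfite releases sulfur dioxide. Failing that, wash the frozen powder with acetone at −20°C until the washes are colorless, removing much of the substrate before adding buffer. The last resort is extraction into Tris-buffered phenol, followed by five volumes of 0.1 M ammonium acetate in methanol. Both solvent routes cost you wall specificity, particularly phenol on whole tissue, so you would depend more on signal peptide predictions.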